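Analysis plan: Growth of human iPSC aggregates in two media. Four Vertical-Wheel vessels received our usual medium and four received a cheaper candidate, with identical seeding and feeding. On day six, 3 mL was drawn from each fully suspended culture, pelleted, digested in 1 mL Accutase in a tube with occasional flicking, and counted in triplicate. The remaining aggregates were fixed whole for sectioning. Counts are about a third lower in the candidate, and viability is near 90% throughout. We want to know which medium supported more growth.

A hasty report might dismiss the lower counts as harvest damage and so excuse a medium that produced fewer cells. Such damage is a concern when aggregates are dissociated by fast stirring in a small volume of enzyme. After a medium change, that step can destroy many cells, possibly through shear, while the survivors still show good viability.

Here, every count came from a sample digested gently in a tube, and the rest of each culture was fixed intact. No cells were stirred in enzyme, so there is no stirred harvest whose losses need measuring. We will analyze the counts as ordinary growth data.

1. Average the three live-cell counts for each vessel. They are repeated readings of one sample, so the vessel is the experimental unit.
2. Divide each average by three to obtain culture density, since cells from 3 mL were counted in 1 mL. Correct for any counting dilution as well.
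3. Multiply that density by the culture volume just before sampling. Divide by the number of live cells seeded to obtain fold expansion.
4. Take the logarithm of each fold expansion and compare the media with Welch's t-test, using four values per group.
5. Back-transform the difference and its 95% confidence interval to give the ratio of expansion in the candidate to expansion in the usual medium. Plot all eight vessels.
6. Report viability and aggregate morphology alongside the ratio as secondary outcomes.

If the interval lies wholly below one, we will conclude that the candidate supported less net growth. If it includes one, we will report the difference as unresolved. Either conclusion applies to this cell line and feeding schedule over a single six-day culture.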